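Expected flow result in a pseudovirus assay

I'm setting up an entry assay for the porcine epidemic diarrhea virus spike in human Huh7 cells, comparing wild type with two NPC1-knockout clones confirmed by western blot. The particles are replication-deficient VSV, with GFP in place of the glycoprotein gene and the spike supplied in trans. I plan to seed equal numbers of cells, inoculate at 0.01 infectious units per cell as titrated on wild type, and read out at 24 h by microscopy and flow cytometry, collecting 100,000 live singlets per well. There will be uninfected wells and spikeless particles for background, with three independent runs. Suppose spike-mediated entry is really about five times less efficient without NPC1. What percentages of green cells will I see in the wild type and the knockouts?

These particles carry no glycoprotein gene, so they infect for a single round, and each green cell represents a successful entry event. At 0.01 infectious units per cell, the Poisson fraction infected is 1 − exp(−0.01), or almost exactly 1%. Hardly any cells receive two infectious particles, so the percentage is proportional to entry efficiency. A fivefold reduction gives an effective dose of 0.002 and about 0.2% green cells.

GFP also depends on the VSV core working after entry, so could losing NPC1 lower the signal independently of the spike? It would have to impair VSV transcription or GFP production enough to push infected cells below the gate. That is unlikely, because NPC1 is a late endosomal and lysosomal cholesterol transporter, whereas VSV expresses its genes in the cytoplasm using its own polymerase. VSV carrying its own glycoprotein infects NPC1-deficient cells well. By 24 h, infected cells are also generally far brighter than autofluorescence, so a modest change in brightness would barely alter the number scored positive.

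Among 100,000 live singlets, you should collect roughly 1,000 positive cells in the wild type and 200 in each knockout. Counting error is about 3% and 7% of those numbers, respectively, which is small beside a fivefold difference. Uninfected wells and spikeless particles will give you the background to subtract. Titration error and cell division may shift the absolute percentages between runs, but the ratio within each run should be steadier. Under the microscope, you will see scattered green cells that are noticeably rarer in the knockouts.

Expect about 1% green cells in the wild type and about 0.2% in each knockout clone, above background.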